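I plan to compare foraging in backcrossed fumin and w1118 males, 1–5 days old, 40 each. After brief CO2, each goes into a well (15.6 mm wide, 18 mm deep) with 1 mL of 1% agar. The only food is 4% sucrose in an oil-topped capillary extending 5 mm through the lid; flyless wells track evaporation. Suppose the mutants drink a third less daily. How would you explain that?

Let's start with the geometry. One millilitre of agar fills about 5 mm of the well, leaving 13 mm of headspace, so the tip hangs roughly 8 mm above the floor. Could the mutants simply struggle to reach it? The route up the wall, across the lid and down the capillary is about 25 mm, or seconds of walking. To lose a third of their intake across a whole day, they would need a substantial motor defect, and young fumin males are hyperactive, capable walkers.

Next we compare volumes. A control male might drink roughly 1–1.5 µL daily, so our deficit is about 0.3–0.5 µL. Evaporation from an oil-topped capillary above wet agar should be smaller, is shared by both genotypes, and is subtracted anyway. The agar also supplies ample water, so thirst should contribute little.

We would therefore read this as a real reduction in feeding, roughly 15–20 µg of sucrose daily. The likeliest explanation is that losing the dopamine transporter prolongs dopamine signalling, raising arousal and favouring continued movement over stopping to feed. Daily volume cannot tell us whether meals are fewer or smaller, so we would record tip visits and bout lengths to describe how foraging has changed.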